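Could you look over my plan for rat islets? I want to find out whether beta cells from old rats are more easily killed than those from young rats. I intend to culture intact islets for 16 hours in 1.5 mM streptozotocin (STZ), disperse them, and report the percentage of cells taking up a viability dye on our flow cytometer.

Count living beta and non-beta cells separately, and titrate STZ first. In male C57BL/6 mouse islets, 16 hours at 1 mM selectively reduces beta cells, but 1.5 mM kills nearly every cell type, so total death can mislead. The selective range for rats needs measuring.

At both ages, compare vehicle with freshly dissolved 0.5, 1 and 1.5 mM STZ on matched islets. Disperse them, include shed cells, and use a fixable viability dye, insulin staining and counting beads. Divide each living count by its vehicle count. Compare ages at a dose where only beta cells fall, going lower if necessary.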